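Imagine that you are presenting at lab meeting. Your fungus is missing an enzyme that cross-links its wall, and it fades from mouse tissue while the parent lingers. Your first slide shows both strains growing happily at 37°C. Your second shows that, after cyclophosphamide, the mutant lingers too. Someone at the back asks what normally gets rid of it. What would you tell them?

You probably want to say immunity. But how warm is a mouse? It is around 36.5°C while you are at work and around 37.8°C after dark. Some mutants that thrive at 37°C can hardly grow at 38°C. And your drug can take roughly a degree off the animal. You may have rescued the fungus by cooling it, and that rescue would be specific to the mutant too.

So grow parent, mutant and complemented strains at every degree from 36 to 39, in liquid and on agar, with the temperatures checked by probe. Divide mutant growth rate by parent growth rate, and watch for a drop. Then measure core temperatures in treated and control mice, including at night. Does the drug move them from the bad side of that drop to the good side?

If so, warm treated mice to match the controls. Rescue that goes away suggests cooling, while rescue that stays suggests immunity or another drug effect. Do run that control, because evidence for the thermal account is still slight, and both causes may operate.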